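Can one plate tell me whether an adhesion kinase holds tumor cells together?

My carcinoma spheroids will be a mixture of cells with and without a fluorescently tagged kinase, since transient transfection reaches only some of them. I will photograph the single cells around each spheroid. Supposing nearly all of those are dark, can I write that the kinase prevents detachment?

No, because a construct that promotes detachment can produce exactly that picture. Transient GFP-FAK does so in cultured SCC38 and SCC42B spheroids: mostly dark cells leave, while mock-transfected spheroids stay intact. That is reason to check your own system.

With every transfection, prepare reporter-only spheroids of similar size and transfection efficiency in their own wells. Calculate D = detached/counted for all cells, fluorescent cells and dark cells, then take D(kinase) − D(reporter-only) for each. Base your conclusion on the all-cell difference, and use the other two to say which cells leave.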